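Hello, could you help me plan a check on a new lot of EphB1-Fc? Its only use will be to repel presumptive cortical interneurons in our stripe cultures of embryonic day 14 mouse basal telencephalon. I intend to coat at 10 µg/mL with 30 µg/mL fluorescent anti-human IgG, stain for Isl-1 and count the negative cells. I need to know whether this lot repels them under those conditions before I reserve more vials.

Your planned coating is the right one. A higher coating matters when you also want to know how the Isl-1-positive striatal neurons respond, because they spread evenly at your concentration and accumulate only with a stronger mix. You are asking solely about interneuron repulsion, which the standard coating produces, so you can run the ordinary assay.

1. Precluster the new EphB1-Fc at 10 µg/mL with 30 µg/mL fluorescent anti-human IgG. The fluorescence will show you where the stripes lie.

2. Prepare an Fc-only control with the same molarity of protein and the same amount of antibody. This tells you whether the cells are reacting to EphB1 or simply to a striped coating.

3. Coat the stripes for 30 minutes at 37°C, then overlay laminin and poly-L-lysine. Handle test and control surfaces together.

4. Plate the dissociated cells at 750 cells/mm², using the same suspension for both surfaces, and fix after two days.

5. Stain for Isl-1 and count the negative cells on and off the stripes. Keep the positive cells out of this tally, since their even spread would dilute the avoidance you are measuring.

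6. Measure the share of each field covered by stripes. Divide the fraction of Isl-1-negative cells on stripes by that share. A result near 1 means an even distribution, and a result clearly below 1 means avoidance.

7. Compare the two surfaces. If the Fc-only stripes also displace the cells, suspect a coating artefact and resolve it before judging the lot.

You will probably notice striatal neurons lying across stripes and gaps alike. That is expected at this concentration and does not count against the reagent, so it needs no follow-up for your purpose. If the Isl-1-negative cells avoid the EphB1-Fc stripes and stay even on the control, accept the lot and reserve your vials.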